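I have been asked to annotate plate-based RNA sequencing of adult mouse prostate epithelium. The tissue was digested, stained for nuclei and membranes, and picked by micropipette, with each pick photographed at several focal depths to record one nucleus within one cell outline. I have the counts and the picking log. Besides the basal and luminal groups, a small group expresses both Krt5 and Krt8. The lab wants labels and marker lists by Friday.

Every library here comes from an object that was seen to be one cell. That matters because basal and luminal cells touch in the gland, and neighbors can survive digestion and sorting as a pair. In droplet data, this can raise estimated doublet rates to roughly 30%, well beyond what loading predicts. With such data, I would compare this group with an average of the basal and luminal profiles before labeling it.

An attached pair would have shown two nuclei in these photographs, however, so that explanation is already excluded. I can annotate in the usual way.

I will filter poor libraries, check for plate effects and background RNA, score cell cycle, and run differential expression for each group. The small group stays in, and if it passes those routine checks, I will label it as cells co-expressing basal and luminal markers. Whether they act as progenitors is a separate question that needs lineage tracing. I will send their photographs along with the marker lists.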